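A biosensor builder would naturally assume that more activator gives a better response. With the bacterial activator BjaR, however, a large supply turns the reporter on without inducer, narrowing the gap between off and on. Weaker translation widens it.

Pharmacologists meet this with P2Y1, a receptor whose spontaneous activity, multiplied over many copies, recruits the partner protein arrestin and hides the response to stimulants. Both systems disappoint because a working component is oversupplied.

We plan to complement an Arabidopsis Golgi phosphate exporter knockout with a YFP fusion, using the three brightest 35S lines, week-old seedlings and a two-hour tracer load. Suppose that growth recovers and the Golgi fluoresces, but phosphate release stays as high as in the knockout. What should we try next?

Here too, normal function is being judged at abnormal abundance, where extra activity can erase the contrast sought.

| System | Oversupplied part | Contrast lost |
|---|---|---|
| Sensor | BjaR | Induced versus uninduced |
| Drug assay | P2Y1 | Stimulated versus resting |
| Seedling | Exporter | Complemented versus knockout |

Moving the tag could therefore waste months on a sound protein.

For this exporter, too much can release as much phosphate as none, despite healthy growth and mainly Golgi signal. The probable route is peculiar to this case: a dim fraction at the plasma membrane. Next, put the same fusion under its native promoter, check transcripts in at least two lines, and repeat the assay beside wild type and knockout. Normal efflux would vindicate it. Reclassify the bright lines as gain-of-function material, and inspect their cell edges with an outline stain.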